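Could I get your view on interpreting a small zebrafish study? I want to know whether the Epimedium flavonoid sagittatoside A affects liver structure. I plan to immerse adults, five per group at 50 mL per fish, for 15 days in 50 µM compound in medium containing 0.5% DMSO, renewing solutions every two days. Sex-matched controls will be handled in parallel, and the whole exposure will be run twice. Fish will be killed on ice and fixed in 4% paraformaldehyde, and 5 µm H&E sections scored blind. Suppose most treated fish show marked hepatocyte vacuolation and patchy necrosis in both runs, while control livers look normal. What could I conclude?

Attribution depends on whether anything besides the compound could produce this difference. Solvent is one candidate, and parallel handling should include 0.5% DMSO in the controls. That concentration is unlikely to cause marked necrosis by itself, and normal vehicle-treated livers would exclude it.

Water quality is another, since 50 mL per adult with renewal every two days allows ammonia to accumulate. However, controls share that density and schedule, and their livers are normal. Husbandry stress might increase susceptibility, but it would need to differ greatly between groups in both runs to explain the lesions.

Vacuolation alone could reflect glycogen or lipid differences related to sex or feeding, or a processing artefact. Sex matching and shared processing limit these explanations, and ordinary variation in storage would not account for accompanying necrosis.

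The reasonable conclusion is that immersion in nominally 50 µM sagittatoside A for 15 days reproducibly causes structural liver injury in adult zebrafish under these conditions. The study would not establish the mechanism, whether the parent compound or a metabolite is responsible, the threshold dose, or the risk to people taking Epimedium. Calling the vacuolation steatosis would require a lipid stain, such as Oil Red O on frozen sections.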